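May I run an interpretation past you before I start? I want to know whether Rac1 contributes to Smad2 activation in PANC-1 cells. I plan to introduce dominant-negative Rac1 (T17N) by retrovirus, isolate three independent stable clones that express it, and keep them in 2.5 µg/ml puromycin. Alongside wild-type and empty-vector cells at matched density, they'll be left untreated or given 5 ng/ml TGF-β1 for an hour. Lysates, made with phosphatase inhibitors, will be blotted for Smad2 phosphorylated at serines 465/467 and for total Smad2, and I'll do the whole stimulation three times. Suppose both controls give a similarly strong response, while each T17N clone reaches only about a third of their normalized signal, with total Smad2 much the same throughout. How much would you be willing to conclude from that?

Your signal begins when TGF-β receptors phosphorylate Smad2, so I would first ask whether the clones could differ at that step by accident. PANC-1 is heterogeneous, and one clone could easily have fewer receptors. But chance would have to give you three independent clones with much the same threefold deficit, which is unlikely. The normal empty-vector response also argues against infection or puromycin being responsible.

Once phosphorylated, Smad2 can enter the nucleus, be dephosphorylated or be degraded. Similar total Smad2 argues against wholesale loss, and your inhibitors protect the phosphate after lysis. Nuclear protein could be left in the pellet, but to create this result, the T17N clones would have to lose about two-thirds of their phospho-Smad2 selectively. That is implausible with ordinary whole-cell extraction. Faster dephosphorylation in living cells remains possible, but would itself be an effect on Smad2 activation.

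The last question is what T17N inhibits. It sequesters exchange factors, some shared with related GTPases, so it is not perfectly specific. Rac1 is still the likeliest target, and a knockdown would firm up that attribution.

I would be willing to conclude that dominant-negative Rac1 reduces TGF-β1-induced C-terminal Smad2 phosphorylation by about two-thirds at one hour, which is good evidence that Rac1 contributes to full Smad2 activation in PANC-1 cells. You would not yet know whether it acts directly or through receptor abundance, trafficking or phosphate turnover, nor whether the remaining third is Rac1-independent, since inhibition may be incomplete. Your plan supports the interpretation you want to make.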